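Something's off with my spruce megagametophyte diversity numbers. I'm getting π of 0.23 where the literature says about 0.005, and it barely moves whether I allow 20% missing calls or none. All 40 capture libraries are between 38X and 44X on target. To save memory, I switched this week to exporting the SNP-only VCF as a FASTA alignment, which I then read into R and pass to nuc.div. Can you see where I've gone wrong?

The SNP-only export is almost certainly the cause. nuc.div divides pairwise differences by the length of the alignment you give it, and yours now contains only variable positions. You are getting diversity per SNP, whereas the literature reports it per sequenced base, including invariant ones. A value of 0.23 is ordinary per SNP, and changing the missingness threshold cannot restore the absent sites.

For a quick check, multiply 0.23 by the number of SNPs and divide by the number of callable bases. If you have about one SNP per 46 callable bases, you will land on 0.005. Total target length will do for this check, but will underestimate π if some targets captured poorly.

For the final numbers, generate an all-sites VCF over your targets, using bcftools call -m without -v, or GATK GenotypeGVCFs with --include-non-variant-sites. Apply matching depth and missingness filters to variant and invariant sites, for example at least 10 reads in 80% of samples, with no minor allele frequency cutoff. Apply variant QUAL filters only to SNPs, or you may lose the invariant sites again. Then use pixy, checking that your version supports haploid calls. It reads in chunks, which also solves your memory problem. Combine windows by summing differences and comparisons before dividing.

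If calling again is inconvenient, keep your SNP VCF and build a callable mask from the BAMs with the same thresholds. For each biallelic SNP inside it, calculate 2p(1 − p) × n/(n − 1), where p is allele frequency and n is the number of haploid samples called. Sum those values and divide by the mask length.

Should the corrected figure still look high, check for collapsed paralogues. Megagametophytes are haploid, so loci that are repeatedly heterozygous in a trial diploid call should come out of both the SNP set and the denominator.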